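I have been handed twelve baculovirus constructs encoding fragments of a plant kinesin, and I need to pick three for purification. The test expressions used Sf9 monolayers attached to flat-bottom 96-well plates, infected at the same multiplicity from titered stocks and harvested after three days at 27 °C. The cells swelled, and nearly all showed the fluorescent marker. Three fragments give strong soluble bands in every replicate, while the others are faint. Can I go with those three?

Could the culture conditions have distorted this ranking? In round-well, U-bottom deep blocks, I would check the shaker first, because swollen Sf9 can sink at speeds that suit healthy cells and need about 1,200 rpm on a 3-mm orbit. These cells were attached monolayers, however, so there was no suspension to maintain. Infection was even and the replicates agree. I will read the bands as usual, normalize soluble signal to the amount loaded, confirm the expected sizes and take the three strongest fragments forward.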